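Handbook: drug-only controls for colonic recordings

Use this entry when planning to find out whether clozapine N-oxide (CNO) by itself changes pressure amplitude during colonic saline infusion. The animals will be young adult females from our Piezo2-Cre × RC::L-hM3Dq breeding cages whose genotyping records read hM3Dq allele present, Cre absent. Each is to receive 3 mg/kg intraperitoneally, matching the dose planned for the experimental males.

1. Match each ear tag to its genotype as usual. This dose kills young adult sisters carrying both alleles, because Cre switches on the CNO-responsive receptor hM3Dq in their Piezo2-lineage cells. These females lack Cre, so the receptor stays off and ordinary dosing is appropriate.
2. Record baseline pressure, so that each mouse serves as her own reference.
3. Inject the full 3 mg/kg, because a drug control must match the experimental dose.
4. Repeat the recording on the standard schedule, and report the change as the response to CNO injection without receptor activation.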